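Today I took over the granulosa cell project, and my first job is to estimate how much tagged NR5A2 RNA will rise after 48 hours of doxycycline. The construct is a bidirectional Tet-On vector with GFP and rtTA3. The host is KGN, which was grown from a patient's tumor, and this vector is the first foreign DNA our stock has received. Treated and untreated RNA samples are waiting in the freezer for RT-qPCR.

Could anything in the host turn this promoter on early? That happens when earlier engineering leaves tTA behind, as Tet-Off immortalization did in HGrC1. Our KGN stock had no earlier constructs, so rtTA3 is its only Tet activator. I will make the ordinary prediction of a low baseline and roughly 10-100-fold induction. I will subtract reference Ct from transgene Ct to get ΔCt, calculate 2^(untreated ΔCt − treated ΔCt), and use the untreated sample as my uninduced control once I see that its expression is comparatively low.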